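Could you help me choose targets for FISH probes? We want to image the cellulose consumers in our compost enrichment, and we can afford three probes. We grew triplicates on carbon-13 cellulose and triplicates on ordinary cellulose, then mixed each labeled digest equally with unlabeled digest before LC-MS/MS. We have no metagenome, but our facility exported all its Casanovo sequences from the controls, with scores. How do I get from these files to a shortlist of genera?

Your shortlist depends on which sequence wins each spectrum, so trim that export before searching it. It will contain wrong versions of real peptides with identical masses. Having been fitted to your spectra, these can beat both the decoys and the correct sequences, making a real consumer disappear or earning a bystander a probe. Cleaning the results afterward cannot recover the displaced matches.

1. Build one database from predictions scoring above 0.99.
2. Search the entries as intact peptides at 1% FDR, and measure labeling with MetaProSIP.
3. Search afresh at other thresholds, such as 0.95 and 0.995, since the starting value has had limited testing. Keep whichever yields the most labeled peptides seen in two or more samples and matching plausible compost organisms.
4. Assign lowest common ancestors, counting leucine and isoleucine as identical. Demand three replicated peptides per genus.
5. Run similarity searches on labeled peptides with missing or surprising assignments.

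Order probes for the three genera with the best-supported incorporation, bearing in mind that rare consumers may escape detection.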